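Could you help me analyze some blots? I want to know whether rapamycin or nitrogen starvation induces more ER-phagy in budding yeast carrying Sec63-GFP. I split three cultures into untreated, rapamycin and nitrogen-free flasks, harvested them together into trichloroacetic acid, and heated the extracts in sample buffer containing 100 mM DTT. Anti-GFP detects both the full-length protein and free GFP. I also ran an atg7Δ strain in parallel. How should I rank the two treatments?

Calculate free GFP / (free GFP + full-length Sec63-GFP) for each lane, and rank the treatments by how far they raise that fraction above the untreated value.

This ratio can mislead when living cells are treated with DTT, which can inhibit vacuolar proteolysis and leave delivered reporter uncut. Your DTT was in the sample buffer and arrived after the acid had killed the cells. It could not have affected processing in the vacuole, so the usual analysis applies.

1. Choose an exposure in which neither band is saturated, and subtract local background from both.
2. Work out the fraction for each flask, then subtract the value for the untreated flask from the same starting culture.
3. Check that the increase largely disappears in atg7Δ, which shows that the processing depends on autophagy.
4. Plot the three paired differences between rapamycin and starvation, with their mean and confidence interval.

If one treatment is consistently higher, report it as the stronger inducer by this assay, stating the dose and harvest time.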